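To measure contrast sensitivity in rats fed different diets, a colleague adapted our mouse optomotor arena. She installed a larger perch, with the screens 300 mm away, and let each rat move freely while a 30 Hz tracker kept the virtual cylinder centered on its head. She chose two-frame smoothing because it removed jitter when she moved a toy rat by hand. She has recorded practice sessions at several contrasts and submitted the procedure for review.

Each recording arises from two kinds of stimulus motion. The stripes rotate to elicit following, and the whole cylinder shifts whenever the head changes position. A fast shift expands the stripes on one side and can resemble a looming object. If the animal startles, it shifts the cylinder again, and an oscillation can develop that disrupts following.

The toy established only that the display was steady. It could not reveal an animal's reaction. The evidence for this loop is qualitative and comes from mice, so she should check it directly in rats as follows.

1. Slow the center deliberately by averaging the latest 20 head positions, about 0.7 seconds, with the buffer initially filled with the first valid position. A dead zone or speed-adaptive filter would still let abrupt shifts through.

2. Apply this average only to the center. Rotation and the head angles used for scoring must bypass it.

3. Put live rats on the perch and log head and center positions. Look for sharp movements that follow a shift and produce another, and extend the window gradually until such runs are absent. This deserves most of her effort.

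4. Estimate the spatial frequency error as offset divided by screen distance. A 15 mm offset here gives up to about 5% until the rat settles. Her larger perch permits larger excursions, so she should inspect the actual offsets.

5. Use one window for every diet, and look for agitation again after changes to software, frame rate or latency.

6. At each contrast, calculate the fraction of frames in which head velocity matches the stimulus. The mouse criterion, within 9°/s of a 12°/s rotation, needs checking for rats. Subtract the score from stationary gratings evaluated against the same velocity trace.

She can then fit response against contrast and report sensitivity as the reciprocal of threshold contrast, using healthy rats as her reference.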